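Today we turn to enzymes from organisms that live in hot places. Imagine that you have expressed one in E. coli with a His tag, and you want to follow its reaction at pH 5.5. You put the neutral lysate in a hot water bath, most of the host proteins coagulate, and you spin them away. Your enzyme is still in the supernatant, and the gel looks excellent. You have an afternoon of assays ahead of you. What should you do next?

Test a little of the enzyme under the conditions in which it must work. Hold it at the final pH, concentration and temperature for the full assay time, then spin it. Compare supernatant with pellet by SDS-PAGE, and make sure a known substrate is converted.

Your excellent gel only showed solubility at neutral pH. A heat-enriched preparation can largely precipitate on acidification, and you would mistake missing enzyme for poor activity. Perhaps heat damages the protein slightly, or perhaps leftover host material drags it down. The cause is unsettled, and the evidence concerns a single archaeal reductase, so a preparation that passes your test is fine to use.

For that reductase, or any preparation that fails, start again without heating. Bind clarified lysate to cobalt or nickel resin, wash with neutral buffer, and elute in a small volume at pH 7.4. Eluting straight into acid can cost you protein. Let the enzyme meet acid only when you assemble the reaction, measure the resulting pH, and test the new preparation too.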